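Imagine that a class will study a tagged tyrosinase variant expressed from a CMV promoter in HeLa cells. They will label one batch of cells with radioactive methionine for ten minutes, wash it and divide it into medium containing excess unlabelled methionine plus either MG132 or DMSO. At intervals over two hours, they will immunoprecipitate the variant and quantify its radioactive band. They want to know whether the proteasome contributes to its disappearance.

Question 1: When can an effect of MG132 on mRNA confuse a degradation experiment?

It can do so when the signal includes protein synthesised during treatment. For example, 24 hours at 50 µM reduces CMV-driven serum amyloid A message in chicken LMH cells, and the total protein falls instead of accumulating. A weaker western band there cannot settle how the protein is degraded.

Question 2: Does this class need transcript measurements to interpret its bands?

No. The radioactive molecules are made before the cells encounter the inhibitor, and both groups start from the same labelled batch. Protein made afterwards is essentially unlabelled. Even if the mRNA declined during those two hours, for whatever reason, the starting pool would be unaffected.

Question 3: How should the results be analysed?

The students should divide each radioactive signal by the value at the start of the chase and plot the remaining fraction against time. They should then compare the curves as usual, taking slower loss with MG132 as evidence that the proteasome contributes to turnover.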